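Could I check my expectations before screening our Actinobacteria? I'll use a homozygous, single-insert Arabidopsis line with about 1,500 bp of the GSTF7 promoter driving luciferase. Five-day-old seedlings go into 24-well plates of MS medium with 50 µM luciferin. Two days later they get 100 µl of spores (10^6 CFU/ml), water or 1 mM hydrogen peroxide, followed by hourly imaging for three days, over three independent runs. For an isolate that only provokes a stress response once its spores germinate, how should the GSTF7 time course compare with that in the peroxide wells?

I picture a seedling that has spent two days in luciferin. It has recovered from transfer, and the luciferase it accumulated beforehand has largely been used up, so its light now mostly reflects recent synthesis. When peroxide arrives, its cells feel it within minutes and begin transcribing defence genes. Catalases and peroxidases also start destroying it, so the seedling experiences a pulse.

In a spore well, the same seedling initially feels only added liquid, just as in the water control. The spores must swell, produce germ tubes and grow enough to be noticed, which I'd roughly put at several hours to a day or more. The stimulus then builds and can persist.

I wonder whether the promoter fragment could misreport this, since it may lack distant regulatory elements and the luciferase transcript has its own stability. To change the order of the responses, though, it would have to miss peroxide or delay that response by many hours. About 1,500 bp usually captures the main regulation of a compact Arabidopsis stress gene, and every well shares the same insertion. I'd expect differences in amplitude and a modest lag, and the peroxide wells directly test responsiveness.

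Will the seedling still be able to report on day three? Luciferin may decline, and heavy microbial growth could limit oxygen or harm the tissue. That could dim the tail, but with this modest inoculum it is unlikely to hide the onset.

I therefore expect peroxide to give an early, transient peak, roughly within two to eight hours, which subsides over about a day. The isolate should track water at first, then rise later and more broadly, perhaps starting at 12 to 48 hours. Its peak could be higher or lower, so I'd compare onset and time to peak against the water baseline.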